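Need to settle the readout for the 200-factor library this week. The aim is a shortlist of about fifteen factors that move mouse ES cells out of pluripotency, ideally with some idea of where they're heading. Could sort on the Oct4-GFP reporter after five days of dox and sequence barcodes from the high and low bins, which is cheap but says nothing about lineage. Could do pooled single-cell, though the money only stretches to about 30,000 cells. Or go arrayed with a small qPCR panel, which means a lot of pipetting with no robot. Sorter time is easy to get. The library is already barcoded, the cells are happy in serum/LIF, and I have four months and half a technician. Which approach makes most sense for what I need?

I'd use the Oct4-GFP sort to cut 200 factors to about 30, then spend the single-cell budget on those, but harvest well before day 5. In serum/LIF, potent factors can reshape the transcriptome within a day. Their cells then divide slowly and die more often while undifferentiated neighbors multiply, so waiting can cost you the best hits.

Spread over the whole library, 30,000 cells gives at most 150 per factor before losses and uneven representation. On a shortlist, you get several hundred each, enough for an early indication of where they're heading.

- In month one, pilot the timing with known strong drivers such as Gata6 or Cdx2, a weaker factor and neutral controls such as mCherry. Measure GFP, marker RNA, cell counts and death at 12, 24, 48 and 72 hours, since timing varies between lines. GFP lingers after Oct4 switches off, so the sort may need two or three days. If you still need to transduce, use an MOI of about 0.3.
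- In month two, run three independent inductions in serum/LIF, keeping at least 1,000 cells per factor throughout. At the earliest clear separation, sort the bottom and top 15 to 20%, collecting at least 200,000 cells per bin. Also sequence day 0, unsorted harvest-day and no-dox samples to reveal depleted or leaky factors. Rank on consistent enrichment in the low bin, and shortlist factors that dwindle on dox too, as they may be potent rather than just toxic.
- In month three, run single-cell on a subpool of the top 30 plus controls. Put most cells into a 24-hour sample, hashed with a 72-hour one for slower factors. Keep early hits even if they vanish later. Don't gate on GFP, or you'll lose partial responders.
- In month four, analyze and confirm the best fifteen individually by qPCR or staining, which is manageable by hand.

Check now that your barcode is transcribed and close enough to the poly(A) site for 3' capture. If it isn't, grow the shortlisted lines separately and hash them. Also harvest floating but live cells and dissociate thoroughly, since differentiating cells can attach quite differently.

The sort can miss factors that drive fates retaining Oct4 early on, such as epiblast or primitive streak, so add an SSEA-1 stain or carry a few strong candidates forward regardless. If hits are scarce, repeat with reduced LIF. I'd go straight to single-cell, at 24 hours, only if the reporter separates poorly or after your strong drivers have mostly gone. Use arrayed qPCR for lineage if the shortlist comes out below about twenty.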